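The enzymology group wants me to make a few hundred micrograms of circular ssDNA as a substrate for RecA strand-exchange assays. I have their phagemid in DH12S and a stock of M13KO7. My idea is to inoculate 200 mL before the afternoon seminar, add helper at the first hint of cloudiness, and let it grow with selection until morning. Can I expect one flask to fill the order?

That first hint of cloudiness means infecting at around OD600 0.05–0.1. This gives several-fold less ssDNA than infecting near 0.6, possibly because the helper replicates too poorly to sustain production as cells multiply. Neither overnight growth nor surplus phage recovers the difference, and diluting afterward can lose everything.

Since labs' results conflict, I'll compare both densities in 20 mL cultures first. If denser wins, one flask could suffice, so I'll grow the entire 200 mL to 0.6, add three phage per cell, and leave it undiluted overnight.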